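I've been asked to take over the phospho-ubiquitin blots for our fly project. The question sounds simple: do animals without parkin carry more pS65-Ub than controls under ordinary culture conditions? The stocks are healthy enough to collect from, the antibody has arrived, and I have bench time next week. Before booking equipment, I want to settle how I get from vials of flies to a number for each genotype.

What actually carries my signal? It is mostly on the enlarged, disrupted muscle mitochondria that these mutants fail to clear. Differential centrifugation is designed around healthy organelles, so I have no reason to expect the damaged ones to follow them. Exactly where they go is unsettled, but a crude mitochondrial prep can hide most of the increase. I would be purifying away my answer.

So I need everything dissolved before any pellet goes in the bin. I'll put ten whole flies of matched age into 180 µL of chilled RIPA with protease and phosphatase inhibitors and give them three 10-second bursts with ceramic beads. After 10 minutes on ice, I'll spin at 21,000 × g for 5 minutes and respin the supernatant for 10. Each lane gets 30 µg, and my number is the lane's pS65-Ub signal divided by its total-protein stain.

I also need a Pink1-null lane to identify nonspecific bands. If young controls look blank, I'll record them as below detection, since they still contain traces.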